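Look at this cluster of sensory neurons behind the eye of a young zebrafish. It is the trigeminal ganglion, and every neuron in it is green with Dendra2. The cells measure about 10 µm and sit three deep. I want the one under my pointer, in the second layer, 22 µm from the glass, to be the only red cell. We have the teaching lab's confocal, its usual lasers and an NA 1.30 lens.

Leave the 405 nm laser off, because it converts the layers above and below as well. We'll use primed conversion, and with this lens the microscope needs no modification. Switch on two beams together, 473 nm at 2–4 µW and 635 nm about five hundred times stronger, measured at the sample. Sweep a 4–5 µm circle inside the soma, at about 2 µs per pixel, for up to a minute. Expect a red zone some 4–8 µm thick. That figure comes from gels, so confirm it from the side.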